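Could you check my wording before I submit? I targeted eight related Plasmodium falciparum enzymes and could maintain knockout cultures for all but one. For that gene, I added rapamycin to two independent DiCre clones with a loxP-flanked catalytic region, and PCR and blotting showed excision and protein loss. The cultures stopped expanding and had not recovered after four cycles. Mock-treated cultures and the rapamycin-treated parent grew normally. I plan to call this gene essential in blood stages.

Go ahead and call it essential. Being unable to keep a knockout is ambiguous when the only observation is that nothing survived selection for integration. In that case the gene may never have been disrupted, and a construct or locus problem would recur with each attempt. Among related enzymes that cover for one another, this can explain most missing mutants.

Your parasites were alive and already modified when you added rapamycin, and you confirmed that they then lost the catalytic region and the protein. Failure to make the mutation therefore cannot explain your result. Agreement between the clones argues against a clonal oddity, and the treated parent controls for rapamycin itself.

Write it up in the ordinary way. Show the excision PCR and the blot beside the four-cycle growth curves, plotting each clone with its mock-treated control. State that the gene is essential for asexual proliferation under your culture conditions. List the other seven as dispensable in vitro, with their genotyping and any growth measurements. Your present evidence is enough for the claim.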